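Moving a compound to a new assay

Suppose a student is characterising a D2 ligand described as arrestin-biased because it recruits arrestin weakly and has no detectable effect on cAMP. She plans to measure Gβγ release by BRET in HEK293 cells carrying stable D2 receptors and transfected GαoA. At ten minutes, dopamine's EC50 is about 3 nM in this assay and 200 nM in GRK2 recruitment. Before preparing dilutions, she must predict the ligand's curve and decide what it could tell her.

She should predict a curve reaching 95-100% of dopamine's maximum. Dopamine's nearly seventyfold potency gain signals a large receptor reserve, which lets feeble activation saturate the GαoA sensor. The negative cAMP result does not exclude such activation. A compromise prediction of 50-60% could fall short by about forty points.

The dilutions should extend to about 10 µM, because weak agonists gain less potency from amplification than dopamine does. The fitted top should remain free. Laboratories do not all observe this saturation, so anyone using the assay should run aripiprazole alongside. If it also reaches full height, efficacy must be ranked with a less amplified response, such as Gαi1 activation.

Testing the bias label requires a global operational-model fit for each pathway, with a shared system maximum and slope and identical read times. This yields log(τ/KA), where τ represents efficacy and KA the functional dissociation constant. She then calculates:

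Δlog(τ/KA) = ligand log(τ/KA) − dopamine log(τ/KA)

Only a significant difference in this quantity between pathways supports bias. An undetectable response leaves bias unquantified.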